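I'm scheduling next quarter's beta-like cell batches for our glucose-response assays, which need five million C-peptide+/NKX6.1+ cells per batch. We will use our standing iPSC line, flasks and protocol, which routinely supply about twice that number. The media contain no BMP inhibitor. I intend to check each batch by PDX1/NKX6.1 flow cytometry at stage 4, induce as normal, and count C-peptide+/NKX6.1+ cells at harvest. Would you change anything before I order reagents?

I would leave it as it is. A PDX1/NKX6.1 count deserves suspicion when someone uses it to approve a new or modified protocol whose endocrine output is unknown. In at least one recipe without BMP inhibition, abundant double-positive progenitors also express intestinal CDX2 and go on to make very few beta-like cells. That is why an unproven protocol needs CDX2 measured within its NKX6.1+ cells and a sister well taken through induction.

Your protocol, however, already supplies about double the C-peptide+/NKX6.1+ cells you need, and you are keeping the line, vessels and media the same. That yield is the very thing the extra tests are meant to predict. Even a strong CDX2 signal would give you no reason to alter the process. Nor is there a reason to add Noggin, which is meant for poor induction with high co-expression and can reduce progenitor formation in some settings.

Use the double stain to follow batch consistency, and keep your harvest count. Order the usual reagents and run the quarter's batches as planned.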